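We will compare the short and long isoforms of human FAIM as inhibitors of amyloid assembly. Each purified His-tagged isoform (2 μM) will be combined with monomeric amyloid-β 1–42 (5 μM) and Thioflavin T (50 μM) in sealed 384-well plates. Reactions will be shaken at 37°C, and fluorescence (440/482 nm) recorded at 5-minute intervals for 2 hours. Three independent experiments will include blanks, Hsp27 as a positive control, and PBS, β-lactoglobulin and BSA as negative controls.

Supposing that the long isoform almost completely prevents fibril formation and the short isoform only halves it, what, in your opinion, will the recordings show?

I expect Thioflavin T to follow fibril mass reasonably well here, and 5 μM amyloid-β 1–42 shaken at 37°C can assemble within two hours. What I want to check is whether anything else in the well changes the signal or the assembly.

I start with the dye. FAIM could bind it and fluoresce, or compete with it for sites on fibrils. But 2 μM protein cannot appreciably deplete 50 μM dye, and folded proteins usually give little signal compared with amyloid, which protein-plus-dye blanks would reveal. To erase the short isoform's remaining signal, FAIM would have to mask nearly all the dye sites, and I see no particular reason to expect that.

Next I consider the His tags and anything carried over from purification, since traces of nickel can alter amyloid-β assembly. Both isoforms carry the tag, however, so after the same buffer exchange this is unlikely to create or reverse a large difference between them.

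Finally, I wonder whether the negative controls are inert. Albumin binds amyloid-β, and added proteins can coat the plastic and air–water interface where shaking promotes nucleation. At a matched 2 μM, BSA could therefore noticeably delay or lower the curve. That would affect how I judge specificity, but would not change the ranking of the isoforms.

I expect the PBS wells to show a short lag followed by a steep rise, approaching a plateau within roughly one to two hours. β-Lactoglobulin should look similar, and BSA should also rise, possibly later or less. The long isoform should stay close to the blank, and Hsp27 should strongly suppress the rise. The short isoform should give an intermediate, probably slower curve, ending at roughly half the blank-subtracted PBS signal.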